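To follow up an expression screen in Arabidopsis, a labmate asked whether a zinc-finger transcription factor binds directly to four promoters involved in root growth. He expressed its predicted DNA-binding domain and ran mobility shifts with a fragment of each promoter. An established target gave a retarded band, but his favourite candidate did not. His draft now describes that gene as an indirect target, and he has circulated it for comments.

Using only the binding domain is common practice, but it leaves his negative open to doubt. Drosophila CTCF's isolated fingers can miss sites that the intact protein binds. Whether this plant factor does likewise is unknown, so he should compare both forms. He should purify a full-length GST fusion and titrate it beside the domain at matched molarity (pmol = ng/kDa), with free GST and unrelated DNA as controls. He can call the fragment unbound only if the full-length series shifts the established target and never the candidate.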